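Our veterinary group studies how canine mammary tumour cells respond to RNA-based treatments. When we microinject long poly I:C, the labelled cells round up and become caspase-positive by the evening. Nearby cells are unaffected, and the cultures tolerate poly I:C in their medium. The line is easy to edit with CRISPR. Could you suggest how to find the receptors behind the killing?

Most people would first delete PKR, RIG-I and MDA5, then credit whichever deletion protects. That can leave half the mechanism undiscovered. In HeLa cells, injected long dsRNA also needs TRIF and acidic endosomes to kill fully and quickly, despite unresponsive neighbours. This signal becomes dangerous only after PKR blocks translation and the caspase 8 inhibitor cFLIP runs down, so tolerance of external RNA cannot exclude it.

Whether dog cells behave likewise needs testing, as their TLR3 and cFLIP levels may differ.

1. Prioritise PKR, TRIF and double knockouts, with unedited and MAVS-deficient comparators. Image from 3 to 24 hours after injection, watching for delayed death.

2. Inject after six hours of either 20 mM ammonium chloride or 20 µM chloroquine, confirming that stress granules persist.

3. Give PKR-deficient cells gyrase B–PKR, then apply 10 nM coumermycin and 5 µg/ml external poly I:C individually and simultaneously. Suspect cooperation if the combination leaves a smaller surviving fraction than the two individual fractions multiplied.

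4. If TRIF matters, blot for cFLIP loss and delete TLR3 to confirm the receptor.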